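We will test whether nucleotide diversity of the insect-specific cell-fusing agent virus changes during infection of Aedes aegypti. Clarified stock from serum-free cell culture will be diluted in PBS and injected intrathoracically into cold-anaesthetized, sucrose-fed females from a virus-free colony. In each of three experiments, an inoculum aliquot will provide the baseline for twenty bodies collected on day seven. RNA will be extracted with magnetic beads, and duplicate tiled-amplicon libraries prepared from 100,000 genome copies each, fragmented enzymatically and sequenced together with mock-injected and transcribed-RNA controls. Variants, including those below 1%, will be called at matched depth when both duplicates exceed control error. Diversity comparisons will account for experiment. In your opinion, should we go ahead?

Rare variants are only measurable if enough molecules reach the library, so we can count those first. With 100,000 genomes, a variant at 0.5% starts as 500 copies. Even if only roughly a tenth become amplifiable across a given tile, we retain 50, with sampling noise near 14%. Detection will weaken around 0.1%, but matched input and depth make that limit similar for inoculum and bodies. The transcribed RNA captures reverse-transcription, PCR and sequencing errors, while duplicates reject sporadic ones.

Can one mosquito supply enough? We need 200,000 copies, and a week of replication after injection should plausibly give millions or more. Leftover inoculum is unlikely to dominate. As a rough illustration, 100 nL at 100 million genomes per mL delivers 10,000 copies, well below the library requirement even before decay.

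That small volume also raises the possibility of a founding bottleneck, since only some genomes are infectious. A hundred founders would lose many rare variants but reduce expected nucleotide diversity by only about 1%, whereas ten would reduce it by about 10%. Either would be a real change during this infection, and the question does not require separating drift from selection. Seven days allows multiple replication cycles, with new mutations mostly remaining rare, which suits the sensitive calling.

Finally, Aedes aegypti can carry integrated fragments related to this virus. These would have to match the primers and compete with abundant viral RNA, and mock-injected mosquitoes would expose any such amplification. Primer mismatches should be a minor source of bias because we compare a stock with its own recent descendants, and each experiment has its own baseline.

I am fairly confident that the remaining risks are small or already covered by the controls. We should go ahead as planned.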